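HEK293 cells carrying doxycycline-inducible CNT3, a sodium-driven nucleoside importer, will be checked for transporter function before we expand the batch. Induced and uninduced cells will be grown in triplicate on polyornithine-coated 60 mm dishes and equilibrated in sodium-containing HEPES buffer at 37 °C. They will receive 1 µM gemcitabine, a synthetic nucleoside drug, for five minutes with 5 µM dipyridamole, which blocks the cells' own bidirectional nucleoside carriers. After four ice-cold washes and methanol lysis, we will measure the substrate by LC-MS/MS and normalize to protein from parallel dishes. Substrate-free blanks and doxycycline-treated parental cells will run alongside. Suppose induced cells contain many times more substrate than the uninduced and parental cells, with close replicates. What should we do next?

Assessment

The first thing I wonder is whether leftover buffer could pass for uptake. A 60 mm dish holds perhaps three million cells at about 2 pL each, giving 6 µL of cell volume. Merely matching the outside concentration would put 6 pmol inside, and CNT3 can concentrate its substrate well beyond that. Two milliliters of dosing buffer would contain 2,000 pmol. If each wash dilutes the residue twentyfold or more, four washes leave around 0.01 pmol at most. That is negligible, and any sticking to the coating would affect the control dishes too.

Could the cells' own carriers produce the difference? Dipyridamole inhibits ENT1 at nanomolar concentrations and ENT2 at several hundred nanomolar, so 5 µM should suppress roughly nine tenths or more of their activity while sparing CNT3. Any remaining entry would be shared by the controls, and leakage during cold washes would shrink the induced signal. Gemcitabine is also too polar to cross membranes quickly unaided.

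What about metabolism? Cells phosphorylate and deaminate gemcitabine, so measuring the parent drug can underestimate total entry. That would matter for precise kinetics, but it is a poor explanation for a large excess in induced cells. Doxycycline would have to alter metabolism drastically, and the treated parental cells cover that possibility. Five minutes of exposure is also far too short for a drug acting on DNA synthesis to deplete the dishes.

Might protein from parallel dishes mislead me? Differences in seeding or cell loss could plausibly contribute 10 to 30 percent, which cannot account for a gap of many times with close replicates. The blanks also cover any cellular compound that might be mistaken for gemcitabine in the instrument.

None of these effects comes close to explaining the result. Strong, induction-dependent accumulation of a known substrate, with the endogenous carriers blocked, would make me very confident that the cells express functional CNT3. The next step is to expand the batch as planned.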